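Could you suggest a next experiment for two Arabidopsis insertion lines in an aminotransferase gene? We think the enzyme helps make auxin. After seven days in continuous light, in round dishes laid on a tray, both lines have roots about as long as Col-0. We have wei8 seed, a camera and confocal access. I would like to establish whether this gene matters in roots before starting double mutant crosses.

Regrow the single mutants on vertical plates, with three days of darkness followed by four of continuous light. Your present conditions can hide a shortage of auxin, even in wei8. Adding the dark period makes wei8 roots shorter on flat plates, but combining it with upright growth produces strong gravitropic defects and meristem degeneration.

1. Prepare replicate plates of MS with 1% sucrose and about 1% agar. Sow Col-0, wei8 and both insertion lines in a row on each surface.
2. Stratify for three days at 4°C, then give two hours of light to induce germination. These preparations are conventional starting choices.
3. Stand the plates on edge in darkness at about 22°C for three days.
4. Give them four days of continuous light, still on edge.
5. Photograph the roots before touching them. Measure length, then divide the downward distance from base to tip by that length. This vertical growth index is one for a root heading straight down.
6. Stain the tips with propidium iodide and use the confocal to record meristem size and the fraction that have degenerated.

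Read the controls before your lines. Col-0 should descend with orderly tips, while wei8 should wander and show degeneration. The enhancement is documented mainly by images of one mutant from one laboratory, so measure its strength in your chamber. If wei8 looks healthy, compare orientations and light schedules on the controls and repeat with whichever separates them best.

Should your lines show defects, confirm a shortage by rescue or by measuring auxin under the same conditions, since transport and signaling mutants can look alike. Degeneration alone does not imply a second mutation. Normal roots would still leave other tissues and stages open. State orientation and light history with each figure, and include a milder condition if you want to show baseline development.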